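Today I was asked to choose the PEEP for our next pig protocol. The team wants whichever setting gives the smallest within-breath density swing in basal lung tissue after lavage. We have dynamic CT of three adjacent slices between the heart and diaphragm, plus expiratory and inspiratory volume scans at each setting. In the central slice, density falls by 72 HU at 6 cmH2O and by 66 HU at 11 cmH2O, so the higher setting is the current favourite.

I should correct each swing for tissue movement before ranking the settings. In this part of a pig's lung, density tends to increase towards the hila by about 3 HU/mm. Each inspiration draws that denser tissue into view, so both falls are probably underestimates. Something like 5–15 HU could be hidden, and unequal masking could overturn our 6 HU difference.

The crucial thing is to work separately at each PEEP. After masking out large vessels and bronchi, I will fit inspiratory density against position across the three dynamic slices to get g, positive cranially. I will deformably register expiration to inspiration, inspect the match, and extract the slice's mean caudal travel d. I will also examine ventral, middle and dorsal bands, since the middle tends to move most after lavage.

The values to compare are −72 − g × d and −66 − g × d, each with its own inputs. Evidence for the gradient varies among groups, and the correction is not directly validated, so I will test it against tracked-tissue and fixed-plane changes in our volumes. If the ranking is unstable, I will say so.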